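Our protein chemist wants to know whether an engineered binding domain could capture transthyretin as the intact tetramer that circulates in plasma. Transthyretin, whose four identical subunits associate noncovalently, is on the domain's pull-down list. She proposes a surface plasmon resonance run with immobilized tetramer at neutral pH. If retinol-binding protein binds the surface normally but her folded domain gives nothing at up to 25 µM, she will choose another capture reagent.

The proposal is appropriate for her purpose. A negative run with an oligomer can mislead when the question is whether the bait binds any form of the protein. Commercial glutathione S-transferase, for example, shows no binding to truncated prostacyclin synthase until a short pH pulse halves its signal on the chip. Someone cataloging all direct partners would have reason to look beyond an intact assembly.

She, however, needs a reagent that captures the circulating tetramer. The assembled protein is therefore exactly the material to test, and binding by its natural partner would show that the surface works. Any response that appeared only after a pulse would concern altered transthyretin. Whether it came from a newly uncovered site or from partial unfolding, it would not make the domain useful for her assay.

She should run the experiment as written. If the domain gives no response, she should record no detectable binding to the tetramer under those conditions and move to the next reagent.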